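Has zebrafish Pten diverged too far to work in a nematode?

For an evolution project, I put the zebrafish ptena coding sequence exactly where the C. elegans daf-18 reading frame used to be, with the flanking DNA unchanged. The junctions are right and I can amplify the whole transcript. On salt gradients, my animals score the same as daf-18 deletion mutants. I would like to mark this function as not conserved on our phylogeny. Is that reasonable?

A chemotaxis score comes at the end of a chain: the gene is transcribed, enough protein accumulates in the right cells, and that protein works with its partners. Your checks cover only the first link, so leave the phylogeny unmarked.

Human PTEN can give just this null behavior between the daf-18 promoter and 3′ UTR, although it can substitute at single copy. Borrow the arrangement that works for it. After the native promoter, place GFP::T2A, your in-frame cDNA with a stop codon, and the unc-54 3′ UTR. Keep the loxP-flanked neomycin resistance and pharyngeal GFP cassette downstream. Take all of it, because which part matters is unknown.

Test the new strain on the same day as wild type and a matched null lacking the cDNA. Look for a shift from the null well beyond plate variation, even if it is incomplete.

This advice rests on one human gene, so yours may differ. If it still fails, overexpress ptena in the relevant neurons from an extrachromosomal array. Rescue there would point back to the knock-in's expression design.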